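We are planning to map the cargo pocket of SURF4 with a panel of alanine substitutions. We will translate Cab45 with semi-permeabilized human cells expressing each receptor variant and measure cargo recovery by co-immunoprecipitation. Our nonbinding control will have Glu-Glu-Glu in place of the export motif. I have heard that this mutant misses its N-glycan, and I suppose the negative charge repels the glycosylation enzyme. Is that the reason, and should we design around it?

Yes, design around it. In your system, that replacement prevents Cab45 glycosylation even though the sequon survives and the signal peptide is removed. Your control would then differ from wild type in both motif and glycan.

Charge might be responsible, but that has not been demonstrated. Losing the native residues could instead change when or exactly where cleavage occurs, making the sequon hard to reach. Nearby acidic residues are compatible with glycosylation in other proteins, including engineered growth hormone, so do not assume that a neutral replacement would solve it. Labs have also obtained differing results, which makes your own construct worth testing.

1. Translate both cargos and reserve an untreated portion of each. To identify membrane-enclosed protein, one serviceable procedure is 0.5 mg/ml proteinase K for 1 hour, 250 U/ml benzonase for 10 minutes and 6.25 mM fresh PMSF for 3 minutes, all on ice.
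2. Dilute 1:10 into 1% SDS with 100 mM Tris. Alternate between heating at 95°C and vortexing for 3 minutes.
3. Incubate each sample with and without PNGase F, adding the supplier's nonionic detergent to counter the SDS. Run them on one long gel and verify that digestion lowers wild type.
4. Compare the shifts. Equal drops mean that the mutant has its glycan. A reduced or absent drop, with the digested bands aligned, means cleavage with a missing glycan.
5. If the assignment is unclear, add Asn-to-Gln versions of wild type, the motif mutant and a cleavage-blocked Cab45. Run the 17 or 26 kDa marker off the end. Cleaved, unglycosylated mutant will match its own Asn-to-Gln version and sit below the uncleavable one.

Keep your original pair only if the mutant proves to retain its glycan. Otherwise, screen the alanine panel with intact-motif and mutant cargo that both carry Asn-to-Gln, a background in which the motif mutation still disrupts SURF4 binding.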